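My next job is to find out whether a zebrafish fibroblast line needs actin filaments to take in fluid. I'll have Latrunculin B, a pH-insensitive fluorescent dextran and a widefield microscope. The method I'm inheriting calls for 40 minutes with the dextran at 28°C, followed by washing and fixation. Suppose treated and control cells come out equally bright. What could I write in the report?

Writing "actin-independent" could be wrong, because brightness reflects entry minus exit. In fast-recycling fly S2R+ cells, Latrunculin A slows both, and long pulses can hide the entry defect. For my fish cells and this drug, that is a possibility I need to check.

I'll pair the 40-minute pulse with one of about 1 minute, pretreat identically, subtract on-ice backgrounds, and compare drug-to-control ratios. If they agree, the inherited method stays. If an early deficit disappears later, I'll use the short pulse for entry and chase preloaded cells to test for slowed efflux.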